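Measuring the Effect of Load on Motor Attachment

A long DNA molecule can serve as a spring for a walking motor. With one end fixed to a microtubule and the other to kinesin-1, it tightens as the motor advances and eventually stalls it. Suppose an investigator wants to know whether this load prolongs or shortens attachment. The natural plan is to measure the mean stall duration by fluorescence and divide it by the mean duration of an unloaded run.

There are two candidates for that denominator, the motor alone and the motor with unanchored DNA, and they need not agree. For at least one truncated kinesin-1, a trailing 3 kb duplex extends runs by an imprecisely known factor of about 1.5. Stalls can consequently appear threefold longer against one reference and only twofold longer against the other. Which better represents zero load remains open.

Measure both together. Label the motor with GFP and the free DNA with Cy5, and record mixtures in about three independent chambers. Sort runs by whether they carry Cy5, and fit both groups using the same minimum duration. Calculate

R = fitted mean with free DNA / fitted mean without DNA.

Obtain an interval for R by resampling runs and refitting, and gather more data if it is wide. An interval closely surrounding 1 justifies a single reference. Without that agreement, list both unloaded durations and give the effect of load twice, as stall/bare and as stall/free-DNA.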